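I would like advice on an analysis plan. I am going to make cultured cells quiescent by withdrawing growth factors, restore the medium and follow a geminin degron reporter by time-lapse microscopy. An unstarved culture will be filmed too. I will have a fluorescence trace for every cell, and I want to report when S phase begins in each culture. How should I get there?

Call the start of each reporter rise with a single rule, then test those calls against EdU before naming them S-phase entry. The rise marks APC/C-Cdh1 inactivation, which roughly coincides with the start of synthesis in cycling cells. In MCF10A cells in their first cycle out of starvation, median EdU becomes detectable about an hour afterward, so onset counts cells as replicating too soon for the label to confirm it. The size of that gap rests on limited evidence, and other lines need their own check.

Film your cultures side by side. As cells are entering S phase, give 10 μM EdU for the last 15 minutes, fix, stain and pair each cell with its trace. Bin by time since onset, with over 50 cells per bin, and plot each culture's median EdU. Judge the rise above background by the same standard in both, and compare replicates.

Where EdU rises at onset in both cultures, report S-phase entry without correction. Where it lags, or you cannot do the staining, report time to APC/C-Cdh1 inactivation.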